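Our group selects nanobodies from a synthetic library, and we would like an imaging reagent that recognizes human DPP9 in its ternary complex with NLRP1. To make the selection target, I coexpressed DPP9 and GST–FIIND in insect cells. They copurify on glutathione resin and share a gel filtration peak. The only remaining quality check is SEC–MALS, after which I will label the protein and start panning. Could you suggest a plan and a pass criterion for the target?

Hold off on labeling, because you could end up selecting against bare DPP9. Your intended target contains a free UPA subdomain in addition to a complete FIIND. FIIND cuts itself, but its halves stay firmly paired, so little UPA becomes available. FIIND alone binds DPP9 with micromolar affinity, which explains the copurification, yet it comes off during SEC–MALS and would probably wash away during panning.

Make a new batch using three viruses: DPP9, cleavable GST–FIIND, and, most importantly, SUMO–UPA. Leave no linker between SUMO and residue 1213, so that processing in the cells yields UPA's authentic N-terminus. Choose M1184V FIIND to reduce oligomers. After GST capture and tag cleavage, collect the complex by gel filtration, avoiding void and oligomer fractions.

Run SEC–MALS at 0.5–1 mg/ml and analyze the two overlapping peaks independently. Pass the batch if the earlier one is about 250–265 kDa, since 190–200 kDa means unloaded DPP9 dimer.

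Other groups have had mixed outcomes, so confirm that omitting SUMO–UPA removes the heavier species. Also check that the complex survives at your selection concentration.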